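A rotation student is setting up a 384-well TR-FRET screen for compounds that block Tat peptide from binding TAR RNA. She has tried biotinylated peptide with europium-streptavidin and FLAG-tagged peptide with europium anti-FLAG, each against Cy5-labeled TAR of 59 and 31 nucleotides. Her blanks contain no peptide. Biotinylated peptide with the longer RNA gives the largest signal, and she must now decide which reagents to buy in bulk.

**Does the largest signal settle her choice?**

It does not. Her blanks show only that the signal needs peptide. With Tat and TAR, streptavidin detection can be bright but largely nonspecific, whichever partner carries the biotin, so real inhibitors may barely lower it. Longer TAR also keeps more signal without its binding bulge.

**What should she measure before ordering?**

She should measure the 665 nm/615 nm emission ratio in each format, substituting first bulge-deleted Cy5-RNA and then tagged, arginine-substituted peptide. Both should bring the ratio toward the blank, although mutant RNA may leave some signal. She should also add unlabeled partners in excess. Wild-type versions should compete, and mutants should not.

**Which format is likely to pass?**

FLAG-peptide, europium anti-FLAG and the 31-nucleotide hairpin are the best prospect. The signal is weaker, but a tenfold competitor excess should remove more than half of it. This expectation rests on one binding pair in one buffer, so her own controls should decide the purchase.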